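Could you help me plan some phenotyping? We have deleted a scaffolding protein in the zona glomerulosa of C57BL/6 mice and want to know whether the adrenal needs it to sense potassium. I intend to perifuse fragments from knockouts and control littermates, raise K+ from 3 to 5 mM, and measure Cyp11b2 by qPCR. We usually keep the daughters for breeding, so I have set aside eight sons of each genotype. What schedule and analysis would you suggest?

Isolated adrenal fragments from female mice roughly double Cyp11b2 mRNA over 90 minutes of that stimulus, whereas those from males show no measurable increase. Please reserve daughters for this experiment. With sons, both genotypes could be flat, and you might dismiss a protein that matters. Normal aldosterone responses to dietary potassium in your males would not guarantee a response in the chamber.

**Establish the response first.** Take a few control females, about eight weeks old, through the procedure below. You should see normalized Ct fall by around one cycle. If you do not, review the animals' sex and diet before strengthening the challenge.

**Prepare the tissue.** Provide potassium-deficient food, below 0.02%, overnight. This belongs to the established procedure, although its own contribution is unknown. Next morning, defat each adrenal and cut it into four, keeping the two glands apart.

**Apply the stimulus.** Perifuse at 37°C with carbogen-gassed medium at 0.15 mL/min. Allow 30 minutes at 3 mM K+, then another 60 with vehicle. Switch one gland to 5 mM for 90 minutes and leave its partner at 3 mM. In additional control females, replace vehicle with 10 nM tacrolimus through pretreatment and stimulation to show what full suppression looks like.

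**Compare genotypes.** For every mouse, ΔΔCt is the reference-normalized Ct at 5 mM minus that at 3 mM, and fold induction is 2^(−ΔΔCt). Test ΔΔCt between genotypes. Knockout values closer to zero would support a role for your protein. Start from six females per genotype, adjusting to 16s²/d² for 80% power, where s is the pilot standard deviation and d is the difference sought in cycles.

**Treat the sons as a separate question.** Their lack of response rests on little evidence, so you could explore longer or stronger stimulation alongside female positive controls. Avoid pooling the sexes, which could cost you about half the apparent effect.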